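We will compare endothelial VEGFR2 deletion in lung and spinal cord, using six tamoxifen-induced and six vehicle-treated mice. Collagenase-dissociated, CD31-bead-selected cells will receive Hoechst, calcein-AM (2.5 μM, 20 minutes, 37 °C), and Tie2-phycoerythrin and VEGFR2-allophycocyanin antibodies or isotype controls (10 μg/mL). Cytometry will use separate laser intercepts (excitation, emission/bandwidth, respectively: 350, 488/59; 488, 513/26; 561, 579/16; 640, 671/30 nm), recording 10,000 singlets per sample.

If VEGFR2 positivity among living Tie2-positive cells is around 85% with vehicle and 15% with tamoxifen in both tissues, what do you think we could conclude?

This assay identifies living endothelial cells and then asks how many carry surface VEGFR2. CD31 beads enrich for endothelium, Hoechst distinguishes nucleated cells from debris, and calcein marks cells with active esterases and intact membranes. Tie2 supplies a second endothelial marker, so cells are selected without relying on the protein being deleted.

Calcein at 2.5 μM can be very bright, which raises the question of spillover into the phycoerythrin channel, making other live cells look Tie2-positive. That would matter if both dyes were read from the 488 nm laser. Here, phycoerythrin is read at a separate 561 nm intercept and allophycocyanin at 640 nm, where calcein is essentially unexcited. It should therefore have little effect on either the Tie2 gate or the VEGFR2 measurement. Loss of the epitope during collagenase digestion is also a poor explanation, because both groups undergo the same digestion and 85% of the vehicle cells still stain.

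Counting is ample for a difference this large. Even if only 1,000 of the 10,000 singlets passed the gates, the counting error would be roughly one percentage point per sample, against a difference of 70 points. The mouse is the unit of replication, and six per group should readily resolve that difference with ordinary variation between animals.

The result would support efficient tamoxifen-induced loss of endothelial VEGFR2 in both lung and spinal cord. A fall from 85% to 15% means that about 82% of the normally positive population has lost detectable surface receptor, as expected from gene deletion in most of those cells. Deletion is substantial but incomplete, and its efficiency is similar in the two tissues. Report the values for individual mice and the difference between treatments, with a confidence interval, for each tissue.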